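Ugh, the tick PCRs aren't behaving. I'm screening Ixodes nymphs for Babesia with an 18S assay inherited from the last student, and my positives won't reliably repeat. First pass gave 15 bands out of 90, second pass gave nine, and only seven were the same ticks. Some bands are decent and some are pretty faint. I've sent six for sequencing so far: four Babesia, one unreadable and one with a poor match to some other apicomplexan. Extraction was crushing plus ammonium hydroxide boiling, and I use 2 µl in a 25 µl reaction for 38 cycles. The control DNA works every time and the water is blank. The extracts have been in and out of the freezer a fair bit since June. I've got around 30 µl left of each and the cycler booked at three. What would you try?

My bet is template near the detection limit, worsened by inhibitors or freeze-thaw damage in crude extracts. Some faint bands may also be off-target.

At three, take two repeat positives and four inconsistent ones. Run each in duplicate at 2 µl neat and diluted 1:5, plus one neat reaction spiked with weak control DNA. Include the spike alone and water, and keep 38 cycles.

Better bands after dilution, or a suppressed spike, mean inhibition, so dilute or add BSA at 0.4 µg/µl. If spikes work but duplicates disagree, target is scarce, so try 4 µl, then a nested PCR or short probe qPCR.

Aliquot the extracts while they're thawed. Count only sequence-confirmed Babesia for now, and retest some negatives once the assay improves, since you've probably missed a few.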